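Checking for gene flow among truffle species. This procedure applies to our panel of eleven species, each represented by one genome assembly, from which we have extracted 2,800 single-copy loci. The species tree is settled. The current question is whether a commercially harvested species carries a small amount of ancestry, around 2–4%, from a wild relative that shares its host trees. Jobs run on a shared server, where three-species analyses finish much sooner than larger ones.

Do not rely on triplets alone, even when they agree. With single sequences, decisive bpp support for weak introgression can appear or vanish as species and other events are included.

1. Queue fixed-tree runs of all eleven species first, because they are slowest. Use random halves of the loci, which also serve as replicates.
2. Find major gene flow elsewhere, fitting both directions with `thetamodel = linked-msci`. Include ancestors, and also sister pairs, because triplet summary tests miss exchange between sisters.
3. Run several triplets, plus sets of about five containing those lineages, to expose dependence on species choice.
4. Fit the intermediate and full sets with and without the major events, to expose dependence on the model.
5. With a uniform prior on the introgression probability φ, score each direction by B ≈ Prior(φ<ε)/Posterior(φ<ε). Use ε = 0.01, then 0.001, to check the cutoff. B > 100 supports, and B ≤ 0.01 rejects.
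6. Tabulate φ, intervals and B. Accept the event only if support persists, including in the full panel. Record disagreement as unresolved, because the evidence is too thin to say which analysis deserves more trust.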